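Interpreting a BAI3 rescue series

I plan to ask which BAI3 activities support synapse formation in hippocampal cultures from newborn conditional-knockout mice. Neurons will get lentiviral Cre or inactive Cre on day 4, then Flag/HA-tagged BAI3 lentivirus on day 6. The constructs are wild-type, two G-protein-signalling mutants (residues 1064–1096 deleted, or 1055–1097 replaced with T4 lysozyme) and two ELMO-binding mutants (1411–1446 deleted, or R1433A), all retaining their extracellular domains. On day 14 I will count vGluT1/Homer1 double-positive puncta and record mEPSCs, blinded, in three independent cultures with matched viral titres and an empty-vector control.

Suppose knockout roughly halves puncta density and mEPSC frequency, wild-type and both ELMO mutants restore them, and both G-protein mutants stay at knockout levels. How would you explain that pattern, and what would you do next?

Rescue requires each construct to be translated, folded, exported to the surface and retained where synapses form. Matched titres equalise only delivery. A mutant could still be degraded, held in the endoplasmic reticulum or kept away from synapses, and each would mimic a signalling defect.

To explain this pattern, however, both mutants would have to lose most of their synaptic pool, since lentiviral expression probably leaves room for a modest shortfall. Both changes lie in the third intracellular loop region, which often tolerates deletion or T4 lysozyme insertion in GPCRs, and both preserve the extracellular adhesion domains and the C-terminal tail that provide the obvious synaptic anchors. Severe mislocalisation is therefore the less likely explanation, although the overlapping mutations are not fully independent tests.

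Further along, the receptor could reach synapses but lose another partner of that loop, such as arrestin. This limits how precisely the missing activity can be named, but G-protein coupling is the loop's principal job. At the final readout, puncta counts could miss dim synapses and recordings could miss silent ones. Their parallel halving and recovery favour a real change in excitatory synapse number.

The likeliest explanation is that BAI3 needs G-protein signalling to form or maintain these synapses, that extracellular binding alone is insufficient, and that direct ELMO binding is dispensable under these rescue conditions. The next step is to confirm comparable surface and synaptic expression, using live staining of an extracellular epitope followed by Homer1 labelling. BRET coupling assays and ELMO co-immunoprecipitation should then verify that each mutant loses only its intended activity. Perturbing the G protein identified, and testing a coupling-deficient point mutant, would establish the pathway.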